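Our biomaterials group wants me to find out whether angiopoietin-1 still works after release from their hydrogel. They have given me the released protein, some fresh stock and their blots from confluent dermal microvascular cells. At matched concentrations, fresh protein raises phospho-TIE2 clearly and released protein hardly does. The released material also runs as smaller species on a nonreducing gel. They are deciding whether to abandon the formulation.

Potency seems to have dropped, but is it gone? Smaller oligomers might still activate a little TIE2 between neighboring cells, too little to shift a whole-cell average. That is only a hypothesis, and testing it means looking at those contacts.

My plan is to expose confluent coverslips for sixty minutes to released protein, starting the titration at a few hundred ng/mL. Empty-gel eluate will be my vehicle, with fresh angiopoietin-1 and angiopoietin-2 as activation and recruitment controls. I'll fix, label nuclei, TIE2 and phospho-TIE2 (Tyr992), and hold imaging settings constant below saturation. Using only the total TIE2 and nuclear channels, I'll blindly outline a few hundred random contacts per sample. My readout is junctional phospho divided by junctional total after background subtraction, so receptor crowding won't fool me.

An increase over eluate that holds across at least three separate experiments means weak activity survives. Only negative images with sound controls would justify reporting none detected. This readout was developed in umbilical vein cells with extra TIE2, so I'll verify it in our dermal cells using knockdown.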